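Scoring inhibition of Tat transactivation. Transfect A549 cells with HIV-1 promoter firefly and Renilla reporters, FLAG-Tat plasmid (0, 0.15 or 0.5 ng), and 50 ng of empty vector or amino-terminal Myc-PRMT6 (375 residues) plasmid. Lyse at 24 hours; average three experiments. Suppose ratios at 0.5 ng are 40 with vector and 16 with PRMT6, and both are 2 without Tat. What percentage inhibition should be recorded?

Let's put the four numbers on the board. With empty vector, Tat takes the ratio from 2 to 40, which is 20-fold activation. With PRMT6, it takes the ratio from 2 to 16, which is 8-fold. We have kept 8/20, or 40%, of the activation.

Now suppose our answer were wrong despite those tidy baselines, and let's work backwards. Could the tagged PRMT6 be inactive in A549 cells? That would be a serious question if we had seen no effect, but we have a 2.5-fold drop that appears only with Tat. The 375 residues correspond to full-length human PRMT6, and a small amino-terminal Myc tag is unlikely to disable it. We would need a catalytically inactive mutant to attribute the drop to methylation, but we don't need one to score it.

What can the Tat-free wells not see? They cannot tell us whether PRMT6 lowers the amount of Tat made from its plasmid. To explain the whole result, Tat would have to fall by roughly 2.5-fold or more. The DNA load is matched, and the unchanged basal ratio gives no hint of promoter-selective repression, although it cannot exclude it. Likewise, a Renilla artefact would require a 2.5-fold rise only when both proteins are present, which is implausible. Tat abundance bears on the mechanism we eventually claim, but nothing here calls for adjusting the score.

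So we record 60% inhibition of fold activation at 0.5 ng of Tat plasmid, calculated as 100 × (1 − 8/20). If we instead subtracted the baseline and compared the Tat-dependent increments, 14 against 38, we would get about 63%. That is the same finding under a slightly different definition, so we state our formula beside the 60% and score the 0.15 ng dose separately in the same way.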